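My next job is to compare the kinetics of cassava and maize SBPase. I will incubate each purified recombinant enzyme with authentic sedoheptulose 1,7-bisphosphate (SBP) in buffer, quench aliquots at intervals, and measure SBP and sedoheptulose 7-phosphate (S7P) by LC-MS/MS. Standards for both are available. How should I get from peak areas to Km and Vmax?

Seeing SBP alongside these two species makes me think of their leaves, where much of the measured SBP can stay unlabelled in ¹³CO₂ and the total can overstate the active pool. If I were inferring an SBPase restriction from leaf extracts, I would need to check labelling.

My tubes, though, will contain purified enzyme and authentic substrate that I add myself. There is no leaf extract to contribute to the SBP peak, so ordinary calibration is enough.

I will prepare SBP and S7P standard curves in quenched assay buffer and convert peak areas to concentrations. Time-zero and no-enzyme controls will show any S7P that the enzyme did not make. I will activate both enzymes in the same way, hold pH, magnesium and temperature constant, and use substrate concentrations on both sides of the expected Km. Initial rates will come from the linear rise in S7P, before about a tenth of the substrate is consumed.

I will use the calibrated concentrations as they stand and fit rate against SBP concentration to obtain Km and Vmax.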